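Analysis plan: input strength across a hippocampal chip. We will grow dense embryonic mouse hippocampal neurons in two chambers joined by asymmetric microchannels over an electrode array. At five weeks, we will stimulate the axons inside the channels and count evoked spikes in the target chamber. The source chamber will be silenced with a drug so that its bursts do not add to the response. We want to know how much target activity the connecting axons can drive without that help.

The source chamber will receive CPP plus CNQX at a final concentration of 50 µM. These glutamate antagonists abolish its responses while leaving axons excitable. We will avoid tetrodotoxin (TTX), which removes most target responses, probably by entering the channels and blocking the stimulated axons. Spontaneous target firing keeps its normal rate, so that quality check would miss the loss. The evidence for the two treatments differs in culture age and response measure, but the antagonists are the better default.

Each chip will be recorded at baseline, after a sham medium exchange and under blockade, excluding 20 minutes after any handling. Target fluid will stand about 2 mm higher to oppose drug spread. Each stimulation block will comprise 200 biphasic pulses of ±800 mV, 260 µs per phase, 3 seconds apart.

We will count spikes 10–300 ms after each pulse in both chambers and report residual source firing, since intrinsic and directly evoked spikes survive synaptic blockade. The primary outcome will be target spikes per pulse under the antagonists relative to sham, interpreted as including recurrent activity.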